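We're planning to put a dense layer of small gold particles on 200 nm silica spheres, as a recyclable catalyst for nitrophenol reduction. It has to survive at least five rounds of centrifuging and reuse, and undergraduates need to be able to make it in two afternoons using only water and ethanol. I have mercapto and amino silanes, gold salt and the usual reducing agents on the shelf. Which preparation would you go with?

I'd use the amino silane and reduce the gold directly on the spheres, since protonated amines capture chloroaurate and give many small particles.

On the first afternoon, stir 500 mg of silica in 50 mL of ethanol with 0.25 mL of APTES and 1 mL of water for two hours at 60 °C. Wash three times, since free silane nucleates loose gold, and dry overnight at 80 °C.

On the second, sonicate into 50 mL of 2 mM chloroauric acid, stir for 30 minutes, centrifuge and resuspend in water. Add 10 mL of fresh, cold 0.1 M borohydride, then wash. Repeat the loading for denser coverage.

Rinse promptly between runs, because alkaline borohydride attacks silica. Switch to mercapto silane only if gold leaches, as it grips harder but costs activity.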